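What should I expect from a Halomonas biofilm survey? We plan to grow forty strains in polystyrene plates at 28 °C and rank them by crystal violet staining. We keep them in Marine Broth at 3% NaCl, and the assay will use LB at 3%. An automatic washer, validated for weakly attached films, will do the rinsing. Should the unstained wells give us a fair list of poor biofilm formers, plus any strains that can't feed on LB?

Best answer. People usually worry about rinsing films away, but your validated washer takes care of that.

I'd look at the concentration you're importing from the maintenance medium. A level that supports growth in one mixture is not guaranteed to do so in another, since needs can vary with the other ingredients. Any assay that depends on growth then returns negatives unrelated to the trait.

At 3% NaCl, expect a noticeable minority of your strains not to grow. You would enter them as either non-adherent or unable to feed on LB, and your list would be too long.

Halomonas often needs more salt in LB than in Marine Broth, so failure at the same level doesn't show that a nutrient is missing. Why is unknown, but roughly three of every four such strains grow if you just raise NaCl to 8%. Make 80 g total NaCl per litre your default, counting any in the premix, and run 20 g alongside. Preculture in each with a Marine Broth control, allowing 14 days from the freezer. Salt may affect attachment too, so rank strains within each level, and read OD600 before washing so that you score only wells that grew.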